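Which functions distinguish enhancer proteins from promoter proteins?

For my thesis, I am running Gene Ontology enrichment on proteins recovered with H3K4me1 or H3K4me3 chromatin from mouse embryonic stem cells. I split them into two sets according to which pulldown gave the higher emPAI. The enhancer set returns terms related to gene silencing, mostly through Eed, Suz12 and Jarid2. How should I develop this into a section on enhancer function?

Flag every PRC1 and PRC2 subunit by identity, remove them from both sets and the background, and rerun the enrichment before writing. Each pulldown reports marks throughout a protein's occupied chromatin. Polycomb extends around repressed promoters with similarly little H3K4me3 and H3K4me1, so expect almost tied scores that nudge PRC2 into your enhancer set. Your three subunits share that chromatin and cannot confirm one another. If the silencing terms vanish, do not claim enhancer silencing. Evidence for this bias covers few conditions, so check your ratios and domain-wide ChIP-seq too.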